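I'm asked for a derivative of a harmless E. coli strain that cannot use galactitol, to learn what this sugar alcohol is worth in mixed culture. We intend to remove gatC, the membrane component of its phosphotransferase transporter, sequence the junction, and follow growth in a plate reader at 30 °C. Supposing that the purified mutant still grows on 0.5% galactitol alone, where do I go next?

A growth curve tells me that a job got done, without saying what did it. Where two things can do the same job, removing either may change little. I think of lamins, the proteins that form a mesh beneath the nuclear membrane. A mutant that meshes badly can look properly placed, because a lipid tether holds it there anyway.

Here GatC would be the lost contact, and some related importer the tether. Competing that mutant would put too low a value on galactitol. I can't be sure of this explanation, but sorbose offers a precedent. Cells lacking the transporter genes sorAM can keep growing on it, probably because phosphotransferase systems overlap, while deleting the reductase gene sorE ends that growth.

So I'd move one step inward. After searching the genome for likely replacements, I'd delete gatD, encoding galactitol-1-phosphate dehydrogenase, in frame. Washed cells should then fail on galactitol for 72 hours, grow normally on glucose, and recover on complementation. Since an internal block might make the substrate harmful, I'd also compare growth-curve areas in broth with and without galactitol. If the ratio falls below one, I'd titrate toward a dose that helps the parent without slowing the mutant.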